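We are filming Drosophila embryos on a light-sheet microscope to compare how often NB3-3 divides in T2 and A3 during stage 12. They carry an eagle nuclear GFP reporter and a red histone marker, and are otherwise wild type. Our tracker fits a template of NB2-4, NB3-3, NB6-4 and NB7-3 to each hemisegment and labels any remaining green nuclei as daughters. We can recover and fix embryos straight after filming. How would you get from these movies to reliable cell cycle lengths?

Change the template before timing anything. At stage 12, T2 has five Eagle-positive neuroblasts per side, while A3 has four. The additional cell, provisionally NB3-4, lies exactly where your template expects NB3-3. The tracker is likely to time that cell and discard the real NB3-3, one place further laterally, as a daughter. Your reporter labels both, so their identities need to come from an Msh stain.

1. Remove the four-cell limit and track every large green nucleus without naming it.
2. Stop filming and fix within stage 12, keeping each embryo separate. Later counts fall as thoracic NB6-4 and NB7-3 die.
3. Stain for Eagle, Msh and Engrailed, plus Deadpan if possible to exclude progeny. If the fluorescent proteins leave you short of channels, keep Msh.
4. Register each fixed stack to its last movie frame, using the histone pattern as a guide.
5. Put aside the posterior, Engrailed-positive NB6-4 and NB7-3. The abdominal total of four includes NB6-4, a glioblast there, so state that convention.
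6. Expect three remaining neuroblasts in T2 and two in A3. Label the Msh-negative one NB3-3. Ems staining can confirm it.
7. Label the Msh-positive cell immediately medial to thoracic NB3-3 as NB3-4, which also expresses Eyeless. Label the anterolateral Msh-positive cell NB2-4.
8. Wherever T2 yields only four cells, inspect the raw images for a missed nucleus or merged tracks. Use A3 as your control, since it should have no Eagle-positive, Msh-positive neuroblast medial to NB3-3.
9. Follow each verified NB3-3 backwards, measure the intervals between anaphases, and compare segments within embryos. Exclude tracks that might have swapped between neighbours.

Support for the fifth cell is still limited, and its detection rate is not established. Hand-score several movies to learn how often you resolve it before trusting the tracker. Store markers with each track's name, because other maps use NB3-4 differently.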